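When is a missing component really missing? Biochemists who separate ribosomes into subunits with EDTA can find no RPS10 protein in the small subunit, where it belongs. Withdrawing magnesium relaxes the RNA scaffold and frees the protein, which ends up in other fractions.

Those who purify the enzyme formate hydrogenlyase in an oxygen-free chamber find barely any of its FdhF subunit, possibly because the chamber's hydrogen undermines its attachment. Purifying the same cells in air preserves some. Both absences are produced at the bench.

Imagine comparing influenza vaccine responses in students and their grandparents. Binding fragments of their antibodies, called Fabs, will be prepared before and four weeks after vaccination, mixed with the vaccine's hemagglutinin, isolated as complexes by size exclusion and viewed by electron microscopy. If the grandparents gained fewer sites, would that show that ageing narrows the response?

This comparison also treats what survives isolation as everything that was there, although tenuous partners are lost most readily. Hemagglutinin is the scaffold, and the potential RPS10 or FdhF is a Fab shaped by some long-vanished strain. No chemical need dislodge it; it probably just drifts off in the column. If grandparents rely more on such antibodies, different infection histories could be mistaken for immune decline.

So that result alone wouldn't show it. A vaccine can boost antibodies whose Fabs are undetectable on its own antigen but visible on an older one. Choose additional hemagglutinins from each generation's childhood, and map everyone's pre- and post-vaccination samples separately against those and the vaccine protein. Establish gains within each antigen, and combine them for each person before comparing the generations.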